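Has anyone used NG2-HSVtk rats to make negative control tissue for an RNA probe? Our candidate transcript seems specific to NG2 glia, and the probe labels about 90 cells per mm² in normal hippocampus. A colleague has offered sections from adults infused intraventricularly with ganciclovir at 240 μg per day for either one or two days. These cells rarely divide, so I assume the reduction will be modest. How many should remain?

The two-day sections should be almost free of NG2 glia, so ask for those, from the infused side near the ventricle.

Estimate the remainder as normal density times the fraction surviving. One day removes around 85%, leaving 90 × 0.15, or about 14 per mm², though animals vary considerably. Two days removes more than 99%, leaving less than one per mm².

Your assumption describes undisturbed tissue. Once ganciclovir kills the first dividing cells, nearby glia proliferate to replace them and become targets themselves. Successive rounds seem to exhaust the population very quickly.

This changes how you judge the probe. If a third of the labeled cells persist, you should suspect another cell type or nonspecific binding.

First verify the depletion, though, because other groups have had mixed success. Stain adjacent sections for NG2 together with Olig2, since NG2 alone also picks up pericytes and debris. Remember that neurons die in this tissue too, so a vanishing signal does not establish specificity without colocalization in healthy sections.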